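Check for late colonies before comparing viability

Some E. coli strains that overproduce fatty acids reportedly keep forming new colonies for about five days, while the same host with a different thioesterase finishes in two nights. These timings are for antibiotic-free LB plates held for one night at 37°C and then at room temperature. The usual overnight count would miss late colonies and understate viability, possibly by different amounts in each strain. Whether that is enough to change a ranking is unproven.

Do not read slow colony appearance as poor survival. At five days, at least one reportedly slow strain gives roughly nine times as many colonies per cell as its faster relative. Another slow strain, carrying both thioesterases, does about as badly as the faster one, with only a few percent of cells forming colonies.

Thioesterase activity causes the loss of culturable cells, but the cause of the delay is unproven. Injured cells may restart late, or the colonies may simply grow slowly throughout. An early count misses them either way.

By default, keep the plates until each strain's count stops rising. A workable recipe is one night at 37°C on antibiotic-free LB agar, followed by room temperature until no new colonies appear, allowing four more nights. To compare cultures of different density, you can divide final colony-forming units per mL by flow cytometry events per mL, including an inactive-enzyme control. A membrane stain does not replace the wait. In these producers, more cells score intact with SYTOX Green than form colonies in five days, sometimes about twenty times as many, although the two measures agree when the enzymes are inactive.

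The long delay is not universal, since even a poorly surviving producer reportedly needs only one extra night. With other products, organisms or plating conditions, find your own endpoint rather than assuming either one night or five days.

To check, keep the plates from a routine count, alongside a non-producing control and a blank to reveal contamination. Mark colonies after the first night, protect the plates from drying at room temperature, and recount on days two and five. If counts barely rise in every strain, overnight counting is enough for those strains and conditions. If they rise in any strain, incubate until they level off, and compare viability using only the final counts.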